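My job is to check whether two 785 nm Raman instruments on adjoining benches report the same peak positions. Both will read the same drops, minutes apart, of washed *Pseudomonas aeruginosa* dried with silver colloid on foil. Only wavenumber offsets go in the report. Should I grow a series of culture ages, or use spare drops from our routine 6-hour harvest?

Sample ageing between readings is the obvious worry, but a few minutes leaves little room for it. I do notice a destructive step after the wash, which can let a cell's contents become the signal. That misleads whenever a conclusion depends on naming the molecule or inferring its level in the medium.

Drying apparently releases pyocyanin, which can dominate at 6 hours yet be negligible at 3 hours and in blue-green 24-hour cultures. My drops may well be showing pigment.

But I'm naming nothing, and whatever is on the silver will be there for both instruments. A pigment peak reveals an offset as well as a purine peak does. I'll take the spare drops, read matching positions on each ring, and compare fitted peak centres.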